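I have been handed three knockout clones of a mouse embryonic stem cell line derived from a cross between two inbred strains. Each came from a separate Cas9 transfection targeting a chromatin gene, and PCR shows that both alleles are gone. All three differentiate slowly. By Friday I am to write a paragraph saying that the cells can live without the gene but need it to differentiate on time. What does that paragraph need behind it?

Ordinarily I would trust three matching clones, but all could have lost heterozygosity along a chromosome, through cutting or because only such cells survived. PCR would miss that.

So I need genome sequences from the parent, each knockout and control edits. Wherever the parent is heterozygous, I will plot alternate reads over total reads, looking for runs shifting from 0.5 to 0 or 1. Tracts confined to knockouts would suggest selection. If every knockout has a long tract, I can claim only viability in that altered background, and newly homozygous variants might explain the delay.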